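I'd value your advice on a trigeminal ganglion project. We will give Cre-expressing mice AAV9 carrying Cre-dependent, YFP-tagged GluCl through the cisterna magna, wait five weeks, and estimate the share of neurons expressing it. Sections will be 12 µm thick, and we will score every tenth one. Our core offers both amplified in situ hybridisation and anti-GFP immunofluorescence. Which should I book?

You needn't fear counting a neuron twice, since the scored sections lie farther apart than a cell body is wide.

What separates your options is that one needs the product to build up inside the cell. A protein that stays sparse gives a smear of intensities with no clear gap, and any line drawn above background leaves out the dimmer expressers.

In dorsal root ganglia after intrathecal delivery, tagged GluCl can be that faint even with antibodies, probably because a tag on a membrane channel accumulates less than a soluble one. For your ganglion and route this is only a suspicion, but an undercount could persuade you to abandon an injection that works.

Book the hybridisation, with an eGFP probe checked against your YFP. Process matching sections with a negative-control probe, and count neurons exceeding its mean background plus two standard deviations, out of at least 300 or so per mouse. Include injected Cre-negative animals to reveal leak. If you would like to use the antibody later, stain adjacent sections now, and adopt it only if positives stand clearly apart and the counts agree.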